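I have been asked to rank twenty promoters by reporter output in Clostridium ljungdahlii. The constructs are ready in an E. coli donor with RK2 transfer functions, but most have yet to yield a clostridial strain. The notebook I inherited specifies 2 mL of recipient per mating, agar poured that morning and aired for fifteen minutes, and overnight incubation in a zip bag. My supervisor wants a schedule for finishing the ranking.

I cannot rank promoters without strains, and I should not yet blame the missing ones on their inserts. This recipe keeps the cells wet, which probably hinders contact, and fifteen minutes of airing hardly changes the agar underneath. It also supplies too few recipients for an event occurring roughly once or twice per million cells.

My schedule therefore starts with two days of drying rich, antibiotic-free 1.5% agar, inverted and unsealed at 37 °C, followed by time to make it anaerobic.

Each construct needs 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. I will wash the donor in anaerobic medium and spread the combined pellets in about 100 µL. They get 12–20 anaerobic hours at 37 °C with no bag, because the film must dry completely.

Afterwards I will embed the scraped cells in selective 1.5% low-melting agarose and allow a week for colonies, then verify the plasmids before measuring expression.

Support for drying is narrow, so I will also split one mixture between fresh and dried plates in triplicate and compare transconjugants per recipient.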